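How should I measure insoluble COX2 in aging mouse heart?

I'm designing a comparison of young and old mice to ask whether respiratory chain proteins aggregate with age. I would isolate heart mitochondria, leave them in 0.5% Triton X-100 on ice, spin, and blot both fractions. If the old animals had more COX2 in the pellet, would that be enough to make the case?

Not by itself. In human cells depleted of LONP1, COX2 pellets from this sort of extract, yet sonication cuts the amount, while CLPX and TID1 stay insoluble. That hasn't been established for heart, isolated mitochondria or aging, but sonicating is still the place to start.

Extract for 15 minutes on ice in your Triton with 300 mM NaCl and 50 mM Tris, pH 7.5. Put some aside, and sonicate the rest on ice with eight 5-second pulses. Spin both at 14,000 rpm for 15 minutes at 4°C. Wash the pellets twice in PBS and dissolve them for an hour in one lysate volume of 8 M urea with 1% SDS. Blot equal volumes, take pellet/(pellet + supernatant), and give total COX2 separately.

Check your settings on LONP1-depleted cells, where CLPX should remain pelleted, and try turning the power down if it doesn't.

If the excess in old hearts survives, call it strongly insoluble, consistent with aggregation. If it disperses, call it detergent-insoluble but sonication-sensitive.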